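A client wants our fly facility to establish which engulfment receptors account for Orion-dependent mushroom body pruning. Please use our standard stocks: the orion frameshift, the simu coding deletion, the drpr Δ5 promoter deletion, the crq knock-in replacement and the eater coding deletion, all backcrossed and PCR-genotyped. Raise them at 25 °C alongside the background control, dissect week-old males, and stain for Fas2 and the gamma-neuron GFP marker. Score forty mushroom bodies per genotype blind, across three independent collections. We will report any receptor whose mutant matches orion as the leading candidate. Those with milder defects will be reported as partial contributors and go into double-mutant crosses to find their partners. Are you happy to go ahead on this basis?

The comparison depends on each mutant showing what happens when its receptor is absent. Backcrossing deals reasonably with background, males are hemizygous for the X-linked orion allele, and forty blind scores across three collections should resolve large differences. The GFP marker also lets me distinguish retained gamma axons from the normal Fas2-positive lobes. None of that worries me.

The alleles are less comparable. The coding deletions and the replacement should eliminate their proteins, but drpr Δ5 removes a promoter, and an alternative start could still supply some Draper in pupal glia. PCR would confirm the deletion without revealing that. I don't know that it leaks in these cells, but if glia normally have receptor to spare, a small remainder could accomplish much of the pruning. We would then call the main receptor a partial contributor and spend months seeking partners that need not exist.

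Time could magnify that error. Pruning is normally largely finished within the first day of pupal life, so week-old adults have had about ten more days to catch up. Even slow engulfment might leave a mild phenotype by then. Still, the client is asking what accounts for the persistent orion defect, and a true null that catches up has failed to reproduce it. I can therefore keep the adult endpoint, provided I trust the allele. Staining for Draper would help less, since a faint but useful amount could escape detection.

I'm happy to proceed with one addition, a drpr allele that disrupts the coding sequence shared by all isoforms, backcrossed and scored alongside Δ5. Draper's classification and its double-mutant crosses should wait for that result. If the coding null matches orion, Draper becomes the leading candidate, and if both alleles are mild, the search for partners is justified.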